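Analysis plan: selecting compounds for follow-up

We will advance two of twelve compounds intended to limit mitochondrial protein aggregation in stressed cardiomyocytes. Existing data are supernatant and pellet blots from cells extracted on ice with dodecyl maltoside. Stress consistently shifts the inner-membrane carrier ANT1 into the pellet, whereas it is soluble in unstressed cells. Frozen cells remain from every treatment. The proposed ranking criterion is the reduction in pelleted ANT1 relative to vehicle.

Rank the compounds only after comparing sonicated and unsonicated portions of each extract. A membrane carrier can sediment after mild extraction yet disperse readily, so the proposed criterion could reward compounds that merely make membranes easier to extract. Consistency across replicates cannot exclude this.

We will prepare lysates at 2 mg/mL, reserve input and divide the remainder. One portion will receive eight 5-second sonication pulses on ice, in detergent, before both are centrifuged at 20,000 × g for 15 minutes at 4°C. Pellets will be washed twice with PBS and dissolved to the starting volume in buffered 8 M urea with 1% SDS. Equal-volume blots will give pellet/(pellet + supernatant).

A valid run must recover the input, extract SOD2 and VDAC, and retain a known aggregating protein in stressed pellets.

If the stress-induced ANT1 excess withstands sonication, compounds will be ranked by how far they lower that excess, with total ANT1 reported alongside. If it disappears, we will record ANT1 as detergent-insoluble but sonication-sensitive and base selection on a protein that remains insoluble.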